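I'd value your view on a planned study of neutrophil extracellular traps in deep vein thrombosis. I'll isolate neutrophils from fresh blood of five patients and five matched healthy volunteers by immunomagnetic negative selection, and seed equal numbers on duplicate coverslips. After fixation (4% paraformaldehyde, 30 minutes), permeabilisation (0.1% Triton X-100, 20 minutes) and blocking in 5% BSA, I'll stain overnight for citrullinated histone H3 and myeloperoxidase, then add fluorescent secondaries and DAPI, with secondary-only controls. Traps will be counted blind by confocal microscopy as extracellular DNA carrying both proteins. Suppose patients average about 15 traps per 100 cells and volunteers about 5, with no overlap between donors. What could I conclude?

Let's follow the cells through each step. Negative selection leaves neutrophils largely untouched, but could it recover a different cell mixture from patients? It typically gives purity well above 90%. For dilution alone to explain a threefold gap, the volunteer preparations would need to be roughly two-thirds other cells, which we would readily see from nuclear shape and myeloperoxidase staining.

Next we have the coverslip, which can activate neutrophils, and the washes, which can tear away delicate traps. Both groups get the same treatment, so with matched times from blood draw to fixation, these mainly affect absolute counts. If patient cells respond more strongly to the surface, that is still a difference in the cells. Triton comes after thorough fixation, so it should not release chromatin into strands. It does expose intracellular proteins, but we count only extracellular DNA carrying both markers. BSA is unlikely to create that pattern, and the controls cover secondary antibody sticking.

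So we can conclude that neutrophils from these patients form about three times as many traps ex vivo, without added stimulus, as those from matched volunteers. This supports an association between deep vein thrombosis and a greater tendency to release traps. It does not tell us whether that tendency preceded the clot or followed it or its treatment.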